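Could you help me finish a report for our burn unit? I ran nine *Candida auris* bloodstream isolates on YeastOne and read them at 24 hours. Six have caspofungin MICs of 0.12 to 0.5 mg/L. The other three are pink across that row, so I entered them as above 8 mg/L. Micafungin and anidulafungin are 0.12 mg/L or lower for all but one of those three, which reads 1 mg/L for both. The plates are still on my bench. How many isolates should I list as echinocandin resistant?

Those colors arise when living yeast reduce a blue indicator to a pink product. Cells that caspofungin has largely stopped from multiplying can still do this, so a fully pink row can come from a wild-type isolate as well as from an *FKS1* mutant. Your three off-scale entries need another look before you count them.

1. Work with plates at the 24-hour reading time. If yours are well past it, set them up again, and check that the controls have grown.
2. Put the three plates over a magnifying mirror and compare the deposit in each caspofungin well with the drug-free well. Ignore color, and record the lowest concentration at which growth falls by about half. Keep "above 8 mg/L" only if none does. Mark these results as read by growth. This is the step most likely to change your report.
3. For the other six, keep the first purple or blue well, even if pink returns at higher concentrations.
4. Leave micafungin, anidulafungin and fluconazole as color readings. Judging those by growth risks hiding real resistance.
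5. Send any isolate above 0.25 mg/L for micafungin or anidulafungin for *FKS1* sequencing or confirmatory testing. Your isolate at 1 mg/L qualifies, whatever its caspofungin wells show. Many mutants fall below the tentative CDC breakpoint of 4 mg/L.

For now, list one suspected mutant awaiting confirmation, and tell the treating team. The other two are probably wild type, and caspofungin alone cannot justify calling them resistant.

The growth endpoint is off-label and subjective. Both it and the screening threshold rest on limited evidence and have not been tested against patient outcomes. Before adopting them, have two blinded colleagues read sequenced mutants and wild types both ways, including some with all-pink rows. Run reference microdilution from the same suspensions, and compare errors in both directions against that result and the genotype.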